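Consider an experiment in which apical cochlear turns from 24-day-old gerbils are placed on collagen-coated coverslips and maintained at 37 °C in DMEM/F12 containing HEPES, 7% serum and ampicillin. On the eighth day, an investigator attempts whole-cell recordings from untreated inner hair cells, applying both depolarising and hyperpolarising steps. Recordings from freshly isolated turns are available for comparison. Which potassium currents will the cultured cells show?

The cells should still be recordable, showing a slow delayed rectifier on depolarisation and the immature inward rectifier, I_K1, on hyperpolarisation. Predicting the adult pattern from the animal's age fails because maturity needs continuing resting transducer current, which the medium's roughly 1.1 mM calcium largely shuts off. Fast BK current disappears by about day 5, and I_K1 reaches around 100 pA by day 8. These values are approximate and rest on few cells.

To check them, step from −84 mV to about −25 mV. The current at 0.7–1 ms measures BK, and the additional current at 160 ms measures the delayed rectifier. Then hyperpolarise from −64 mV. I_K1 activates, whereas the mature KCNQ4 current deactivates; loss of the latter in explants remains unconfirmed. Avoid estimating leak at very negative voltages, and do not judge maturity by resting potential.

To preserve more BK, culture parallel turns with roughly 2.2 mM HEDTA, verifying that free calcium is near 40 µM. This endolymph-like level increases the resting transducer current.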